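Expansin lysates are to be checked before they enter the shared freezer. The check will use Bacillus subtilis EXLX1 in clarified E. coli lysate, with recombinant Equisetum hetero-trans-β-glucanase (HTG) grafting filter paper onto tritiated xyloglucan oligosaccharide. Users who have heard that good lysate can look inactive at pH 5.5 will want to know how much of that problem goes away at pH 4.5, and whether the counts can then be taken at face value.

The change removes the masking caused by pH. Stimulation is slight or absent at 5.5 and strongest at 4.5, although no particular fold increase is promised. Lysate effects still need their own control.

1. Adjust the succinate until a scaled-up mock reaction reads 4.5, because phosphate shifts the pH.
2. Wet 20 mg of alkali-treated, washed paper with 400–800 ng of expansin in 20 µl of phosphate-buffered saline. Run matched empty-vector lysate alongside to account for lysate and glycerol, with triplicates and inactive-HTG blanks.
3. Add 10 µl containing HTG, 1 kBq of oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin, which controls for general protein effects.
4. Incubate sealed for 24 hours at 22°C, within the linear range, then stop with 30% formic acid.
5. Remove ungrafted label with 6 M NaOH (12 hours at 20°C, then one hour at 100°C), using resistant vessels and face protection. Rinse overnight in running water.
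6. Count, subtract blanks and divide expansin by control. Pass lysates whose ratio is reproducibly above 1.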